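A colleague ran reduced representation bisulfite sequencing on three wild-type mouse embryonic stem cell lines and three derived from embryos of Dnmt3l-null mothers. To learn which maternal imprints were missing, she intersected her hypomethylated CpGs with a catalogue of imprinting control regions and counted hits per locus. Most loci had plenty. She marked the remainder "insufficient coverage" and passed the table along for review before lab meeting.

Most people would start with that intersection, but catalogue intervals can split or truncate the real region, hiding almost all the signal at a well-sequenced locus. Before blaming coverage, she should plot every covered CpG at each locus, including between intervals and 1–2 kb outside them. Where adjoining sites are about half methylated in wild type and severely depleted across mutant replicates, she should join the intervals or move the edge to the last such site. She can then average all adequately covered CpGs, significant or not, and show original and revised scores together.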